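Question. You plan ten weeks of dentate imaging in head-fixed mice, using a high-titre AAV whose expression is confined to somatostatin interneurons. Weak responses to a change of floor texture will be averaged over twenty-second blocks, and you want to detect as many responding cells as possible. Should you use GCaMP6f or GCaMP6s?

Model answer. The obvious objection to GCaMP6s is its slow decay, but that hardly matters over twenty-second blocks.

A subtler issue is that the sensor works inside the cells whose normal behaviour we want. Such tools can change what they report, as when a tagged fragment of a yeast prion protein hides a mutation's effect on aggregate size. In the dentate, heavy viral expression of GCaMP6s can cause generalized seizures, typically six to eight weeks after injection.

That effect depends on raising the excitability of granule cells, which gate input to the hippocampus. Here they carry no indicator, and expression in interneurons alone does not produce these seizures. Sensitivity can therefore decide the matter. Choose GCaMP6s, and image as planned.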